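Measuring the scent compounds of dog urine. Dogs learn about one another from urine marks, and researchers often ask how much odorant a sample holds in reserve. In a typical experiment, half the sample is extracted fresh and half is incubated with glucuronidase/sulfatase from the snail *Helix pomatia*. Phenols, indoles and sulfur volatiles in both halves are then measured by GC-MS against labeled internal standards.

Choose the amount of standard from how much each compound actually increases. Functional groups are a poor guide: in human urine, methional and dimethyl trisulfide can climb some ten- to fifteenfold despite offering no evident attachment point for glucuronide or sulfate. Assuming they stay constant risks overshooting the calibration. For the incubated half, multiply fresh concentration by urine volume and by the expected increase, and add that much standard after incubation. The human figures are provisional and may not transfer, so determine the increases in several dogs, adjusting until analyte and standard roughly match.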